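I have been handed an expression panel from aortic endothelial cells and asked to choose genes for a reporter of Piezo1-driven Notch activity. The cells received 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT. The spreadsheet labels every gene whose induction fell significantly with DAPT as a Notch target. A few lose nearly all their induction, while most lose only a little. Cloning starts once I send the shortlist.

First I need to measure how much calcium enters these cells when DAPT is present. That dose can take roughly a third off the Yoda1 response, so genes that merely follow calcium could have earned the Notch label. I could end up building a calcium reporter. The nearly abolished genes are safer candidates, and the rest are undecided.

I will copy the panel's doses and inhibitor timing in parallel wells. After one hour in 2 µM fura-2-AM and a 30-minute wash, I will record 60 seconds of baseline and add Yoda1. I will integrate the baseline-subtracted 340/380 ratio over a fixed window that includes the plateau, subtract each matching control without Yoda1, and calculate the loss as 1 − (inhibitor area / vehicle area). The expected size is thinly supported and may not hold in aortic cells.

Next I need a block that spares calcium. I will cross vehicle and Yoda1 with vehicle, DAPT and the ADAM10 inhibitor GI254023X at 5 µM. I will blot cleaved Notch1 at 30 minutes and collect RNA at two hours, with HES1, HEY1 and DLL4 as positive controls. Both proteases cut other proteins, so I will add NOTCH1 knockdown. Every intervention gets the calcium check. All groups will be normalised to the shared vehicle control, since inhibited basal bands may be too faint to divide by.

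If calcium falls, I cannot just deduct that percentage, because each gene may respond nonlinearly. I could lower Yoda1 until its calcium signal matches the DAPT wells and compare induction, although that control is unvalidated.

A gene makes my shortlist if GI254023X and knockdown reduce its induction while leaving entry intact. If it responds only to DAPT, although the others suppress cleaved Notch1, I will suspect calcium and drop it. Until then, I will label the modest hits "reduced by DAPT, possibly through lower calcium entry".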